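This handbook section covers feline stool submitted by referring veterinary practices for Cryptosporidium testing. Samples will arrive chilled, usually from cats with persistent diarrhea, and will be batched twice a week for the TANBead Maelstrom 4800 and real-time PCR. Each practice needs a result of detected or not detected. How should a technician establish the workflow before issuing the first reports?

Establish whether the extracts inhibit the PCR, and trial a chloroform:methanol wash if they do so strongly. Loading cat stool directly can cost about six cycles and turn a true positive into a negative.

1. Select about ten direct extracts without the target. Put 2 µL of each into its own reaction with a fixed amount of target DNA, and run identically spiked water alongside. Equal input makes the Cts comparable.
2. Subtract the average water Ct from each result. Our working limits are more than 1 cycle for inhibition and more than 3 for strong inhibition. Continue with the trial if it is strong.
3. Weigh two 100 mg portions per stool, so that each has its own comparison. Include known positives stored in the same way as submissions.
4. Working in the fume hood because of the solvents, add 1 mL of chloroform:methanol (2:1, v/v) to one portion. Mix vigorously for 30 seconds, then vortex for 10 seconds.
5. Spin at 2,000 rpm for 5 minutes. Send both liquid layers to halogenated waste and dry the solids for 10 minutes at 40°C. Do not skip the wash to protect the DNA. In this system it raises total yield by absorbance, retains positives, and can uncover others.
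6. Extract both portions normally and repeat the spike on the negatives. Less inhibitor reaches the washed extract, so expect its delay to be three to four cycles shorter.
7. Compare parasite Cts in the unspiked positives, because a PCR spike cannot expose losses during washing.
8. Retain the spike in routine testing. Most strongly inhibited stools remain somewhat inhibited, and nearly half remain strongly so. For a strongly inhibited negative, first try diluting or repurifying it. Keep the neat result too, as dilution lowers the target.
9. Make washing standard if it shortens the delay and no known positive amplifies later.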